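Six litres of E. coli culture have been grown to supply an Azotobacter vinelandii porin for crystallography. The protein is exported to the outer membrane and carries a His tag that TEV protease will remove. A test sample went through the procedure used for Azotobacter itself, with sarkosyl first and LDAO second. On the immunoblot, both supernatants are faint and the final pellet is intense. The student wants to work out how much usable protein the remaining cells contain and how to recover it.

The usual reading counts the final pellet as misfolded protein, but this assumes that fractionation leaves extractability unchanged. Sarkosyl can break that assumption for a porin in E. coli while causing no trouble in the original organism.

Consider how protein reaches that pellet. Some may have aggregated in the cell (A), some may be folded but poorly dissolved by the chosen detergent (D), and some may have become insoluble through pretreatment (S). The band shows A + D + S, and changing the second detergent cannot isolate S. Untreated membranes in the same detergent leave roughly A + D. A heavier pellet after pretreatment therefore points to S.

So divide total membranes into portions with and without sarkosyl, and expose each kind to LDAO, 1% SB3-14 and 5% Elugent separately. Blot equal cell equivalents of every fraction, counting the wash so that losses there are visible. Assay TEV in each detergent as well, because protein extracted in SB3-14 may be impossible to cleave there. How often S matters, and at what sarkosyl concentration, is unknown. Retain the wash if recovery is good.

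If S is large, omit the wash and let chromatography remove the inner membrane proteins.

1. Disperse total membranes by homogenising in 20 mM Tris-HCl pH 8.0 containing 150 mM NaCl, EDTA-free protease inhibitors and 5% (v/v) Elugent, and tumble overnight at 4 °C.
2. Remove insoluble matter at 100,000 × g for 60 minutes.
3. Add three volumes of detergent-free buffer and recirculate over nickel overnight at 4 °C.
4. Keeping Elugent at 0.25%, wash at 30 mM imidazole and elute at 250 mM.
5. Dialyse to 10 mM imidazole with His-tagged TEV overnight at room temperature, then take the unbound fraction from nickel.
6. Transfer into 0.45% (w/v) C8E4 by gel filtration.

The expected oligomer and a mobility shift on boiling then supply the evidence about folding that the pellet could not.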